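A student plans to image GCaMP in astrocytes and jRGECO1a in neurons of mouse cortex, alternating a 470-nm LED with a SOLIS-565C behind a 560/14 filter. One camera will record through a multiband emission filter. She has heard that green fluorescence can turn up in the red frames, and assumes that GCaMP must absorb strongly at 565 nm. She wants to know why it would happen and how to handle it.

**1. Is strong absorption at 565 nm the explanation?**

No. Green indicators barely absorb there. The LED does, however, have a secondary peak near 425 nm that can leak through the 560/14. The emission filter would pass any GCaMP fluorescence that this violet light produced. It has not been established that enough gets through to affect recordings.

**2. What would such contamination do, and what precaution is sensible?**

It could dilute neuronal ΔF/F, exaggerate the correlation between neurons and astrocytes, and bias unmixing. She should place a 450-nm longpass in the excitation path, where it cheaply blocks violet while passing the intended light.

**3. How can she tell what is happening on her microscope?**

She should image GCaMP-only cortex and matched unlabeled cortex with both LEDs, then adjust the blank-subtracted 565-nm signal to her experiment's green brightness. If that is sizable beside jRGECO1a, she should compare with and without the longpass. A reduction exceeding ordinary transmission loss identifies the leak, and anything less points to direct excitation or a poor blank. If it is negligible, she should analyze the red frames as they are.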